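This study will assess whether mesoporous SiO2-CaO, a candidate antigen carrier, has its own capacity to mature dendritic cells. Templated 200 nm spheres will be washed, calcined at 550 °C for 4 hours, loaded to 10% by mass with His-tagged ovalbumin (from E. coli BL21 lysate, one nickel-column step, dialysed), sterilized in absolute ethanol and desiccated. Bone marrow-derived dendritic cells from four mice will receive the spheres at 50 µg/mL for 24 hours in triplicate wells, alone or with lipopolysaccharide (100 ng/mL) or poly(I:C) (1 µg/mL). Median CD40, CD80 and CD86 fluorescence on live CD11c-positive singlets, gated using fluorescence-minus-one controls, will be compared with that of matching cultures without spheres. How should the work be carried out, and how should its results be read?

Calcination at 550 °C removes the template and destroys endotoxin, so the spheres should leave the furnace clean. The next step, however, adds protein from E. coli lysate. A single nickel column commonly leaves abundant lipopolysaccharide, whose aggregates are retained during dialysis and can bind a calcium-bearing surface. Neither ethanol nor desiccation reliably inactivates it.

The dose delivers about 5 µg/mL ovalbumin. At a rough but plausible 1,000 to 100,000 endotoxin units per milligram, proportional carryover would give 5 to 500 units per mL, or around 0.5 to 50 ng/mL. Dendritic cells respond at or below the bottom of that range, so even partial carryover matters. Sphere-free cultures lack the protein and its contaminants as well as the mineral, and cannot separate their effects.

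The mineral also releases calcium and alkali, but roughly 0.1 to 0.2 mM extra calcium in buffered medium should be minor by comparison. Adsorption of the added agonists could alter their delivery, which would qualify a claim of synergy but would not affect wells containing spheres alone.

As planned, the loaded spheres will probably raise CD40, CD80 and CD86, add little to near-saturating lipopolysaccharide, and possibly enhance the poly(I:C) response. Endotoxin could produce that entire pattern, so it would not demonstrate intrinsic activity. The main comparison should instead be between medium and unloaded calcined spheres taken through the same handling with pyrogen-free reagents, with and without each agonist. Loaded spheres should be tested separately using ovalbumin below roughly 1 endotoxin unit per milligram, alongside the same dose of free protein. Both protein and finished particles need endotoxin assays with spike recovery, since particles can interfere, and TLR4-deficient cells provide a useful cross-check. Maturation by clean, empty spheres would support intrinsic activity, whereas maturation only with the original protein preparation would implicate the cargo and its contaminants.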